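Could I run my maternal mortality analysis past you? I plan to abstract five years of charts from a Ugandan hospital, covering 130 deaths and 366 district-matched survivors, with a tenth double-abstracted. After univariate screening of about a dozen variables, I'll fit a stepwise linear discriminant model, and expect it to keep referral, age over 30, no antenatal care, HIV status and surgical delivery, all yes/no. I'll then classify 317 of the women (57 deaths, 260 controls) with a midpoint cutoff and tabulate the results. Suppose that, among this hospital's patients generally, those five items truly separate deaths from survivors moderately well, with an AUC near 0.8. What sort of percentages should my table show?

Let's turn the AUC into a table. If we treat the scores as two similar bell curves, an AUC of 0.8 puts their means about 1.2 standard deviations apart. A midpoint cutoff sits 0.6 from each, classifying about 72% of each group correctly. Five yes/no items make the score lumpy, so the two rates may differ somewhat.

Now, we are testing on women used for fitting, which flatters the model. But with a dozen candidates, five real predictors and 57 to 130 deaths, the optimism should be roughly two to four percentage points. That leaves the picture intact, and bootstrapping the whole selection would quantify it.

We should also ask who reaches the table. We keep 44% of deaths and 71% of controls, presumably those with complete charts. If the missing deaths were mostly obvious emergencies, sensitivity could slip, so we should compare included and excluded women. Still, the predictors would need to behave very differently in the two sets to overturn our estimate.

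So we should expect roughly 70–75% correct for deaths, controls and overall, with sensitivity uncertain by about twelve points either way. A typical table would flag 41 of 57 deaths and clear 187 of 260 controls, leaving 16 missed deaths and 73 false alarms. About 36% of flagged women would be deaths, and 92% of unflagged women survivors. Those last two figures reflect our sampled 18% death fraction, and the positive predictive value across the hospital would be far lower.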